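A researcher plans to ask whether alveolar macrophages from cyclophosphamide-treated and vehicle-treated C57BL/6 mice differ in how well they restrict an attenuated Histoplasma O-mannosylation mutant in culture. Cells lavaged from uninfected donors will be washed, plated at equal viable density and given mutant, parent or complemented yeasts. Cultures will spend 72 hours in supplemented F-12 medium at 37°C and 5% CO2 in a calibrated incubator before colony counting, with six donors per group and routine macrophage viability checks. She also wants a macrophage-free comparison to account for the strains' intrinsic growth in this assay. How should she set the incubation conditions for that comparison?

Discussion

The macrophage-free wells must show how much each strain would have grown had the macrophages been absent and everything else unchanged. The question is whether anything about this fungus or these donors makes a simple matched well misleading.

Temperature comes first, because O-mannosylation supports the fungal cell wall, and mutants can tolerate heat poorly. A 37°C control could overstate their growth in a feverish mouse. Here, however, the yeasts meet the macrophages in a calibrated incubator, so any difference in body temperature between the donor groups never reaches them. Whatever handicap the mutant has at 37°C will appear in matched wells.

Medium and aeration come next. Histoplasma growth curves are usually run with shaking, and the yeasts can grow poorly in ordinary tissue culture media. Supplemented F-12, though, is the usual basis for their culture medium. Static wells may give slower growth than flasks, but static growth is what this assay involves, and shaking only the controls would make better aeration look like macrophage restriction. Acidifying the medium to imitate a phagosome would likewise build part of the macrophage's possible effect into the baseline.

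Drug carryover could require separate controls for each donor group, but cyclophosphamide depends on activation in the liver, its active products are short-lived, and the cells are washed. Its effects on cell yield and survival are covered by equal viable plating and the viability checks. Any lasting change in macrophage function is what she wants to measure, so both groups can share one baseline per strain in each run.

She should therefore incubate each strain without macrophages for 72 hours at 37°C and 5% CO2, in static wells on the same plates, using the same medium, volume and inoculum. Those wells go through the same harvest and colony counting, and each co-culture count is expressed relative to its own strain's control. I am confident that this matched comparison is sufficient, with no additional incubation conditions.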